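A sample left waiting can go on reacting, so what is measured may differ from what was prepared. During weeks of crystal growth in ethanol and water, for example, an aromatic trifluoromethyl group can become a carboxylic acid. A chemist who trusts the original formula may keep elaborating a disorder model when the compound itself has changed.

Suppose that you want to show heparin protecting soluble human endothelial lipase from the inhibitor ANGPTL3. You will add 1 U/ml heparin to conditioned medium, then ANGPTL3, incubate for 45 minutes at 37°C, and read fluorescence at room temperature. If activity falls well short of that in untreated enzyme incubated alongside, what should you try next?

Here too, an interpretation rests on what survives a wait.

| Part | Crystal | Lipase |
|---|---|---|
| Delay | Weeks in solvent | 45 warm minutes |
| Form lost | Original compound | Active enzyme |
| Misreading | Disorder | Incomplete protection |
| Tempting response | More restraints | More heparin |

The chemistry is unrelated, and the lipase adds a complication whose mechanism is unknown. Heparin blocks ANGPTL3 but also lowers the enzyme's half-life from about 25 to 15 minutes. Even perfect protection would leave you under half the untreated activity.

Where the chemist checks identity, you must therefore check rates. Run enzyme alone, with heparin, with ANGPTL3 and with both, sampling at 0, 5, 10, 20, 30 and 60 minutes. Judge protection against heparin alone at each time. If it is complete, the two heparin curves should overlap, both falling faster than untreated enzyme.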